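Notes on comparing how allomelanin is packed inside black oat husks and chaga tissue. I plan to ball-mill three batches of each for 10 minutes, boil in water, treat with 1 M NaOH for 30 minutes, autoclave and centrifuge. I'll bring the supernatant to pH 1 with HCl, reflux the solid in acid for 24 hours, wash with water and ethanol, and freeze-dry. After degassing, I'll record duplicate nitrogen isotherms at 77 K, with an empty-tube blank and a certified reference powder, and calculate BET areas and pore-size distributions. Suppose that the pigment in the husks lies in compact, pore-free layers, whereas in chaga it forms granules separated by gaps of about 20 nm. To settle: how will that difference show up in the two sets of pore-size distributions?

The step that decides this is keeping the supernatant after the NaOH treatment. Any pigment that reaches the sorption tube has left the tissue as dissolved molecules or fine colloidal fragments, then been precipitated with acid as a new solid. Layers or granules that remained intact in the tissue go out with the discarded pellet.

Could the isolation itself be responsible for the pores I measure? If it only cleaned intact particles, some native structure might survive and the comparison could still be useful. Here, however, the 20 nm gaps are spaces between granules, and they cease to exist once those granules dissolve or disperse. The compact husk layers are dismantled in the same way. New pores then form as the precipitate aggregates, and are modified by the reflux, washing and freeze-drying. Treating both materials identically does not rescue the comparison, because the feature being compared is erased in both.

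The native difference therefore will not show up in any interpretable form. I should not expect a flat distribution for oat and a 20 nm peak for chaga. Both powders may be porous, and they may differ reproducibly because of pigment chemistry or co-extracted material, but even a chaga peak near 20 nm could not be assigned to the original gaps. The duplicates, blank and reference powder only establish that I have measured the powders correctly.

To compare packing, I need to examine unmilled, unextracted tissue. I will use transmission electron microscopy on thin sections from several specimens of each, locate the pigment with adjacent light-microscope sections, and measure layer thickness, granule size and spacing. Small-angle X-ray scattering could support this, although the cell walls will also contribute. Any nitrogen isotherms I keep will be reported as the porosity of reprecipitated allomelanin preparations.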